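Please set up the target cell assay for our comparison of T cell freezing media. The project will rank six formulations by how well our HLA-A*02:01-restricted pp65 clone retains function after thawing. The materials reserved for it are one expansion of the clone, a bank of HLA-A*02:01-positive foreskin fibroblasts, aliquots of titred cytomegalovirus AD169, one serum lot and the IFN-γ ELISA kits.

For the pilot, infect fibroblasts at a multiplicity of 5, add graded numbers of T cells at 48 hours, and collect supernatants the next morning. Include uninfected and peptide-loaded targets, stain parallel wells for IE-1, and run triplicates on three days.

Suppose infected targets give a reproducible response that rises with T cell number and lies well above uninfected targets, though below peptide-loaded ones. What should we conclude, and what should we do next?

A response below the peptide-loaded targets is what I would expect. Added peptide loads surface HLA directly, whereas viral pp65 must be processed and presented while AD169 is degrading and retaining class I molecules. The gap doesn't suggest a faulty assay, and a weaker stimulus may even reveal freezing damage that saturating peptide would hide.

Where does the antigen come from? The inoculum carries plenty of pp65 in virions and dense bodies, so some of what the clone sees could be delivered protein, and IE-1 staining won't distinguish that from new synthesis. That would matter for a claim about antigen presentation during replication. Here, either route supplies the same peptide on the same HLA molecule, and every formulation meets targets made with the same virus stock.

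Could the IFN-γ mean something else? Fibroblasts are not a meaningful source, and a clone should bring no bystander population. Cytokines from infected cells might amplify its output, but I doubt they would produce a large response alone, and that background would be shared across formulations. The virus is unlikely to infect the T cells productively overnight. Some IFN-γ will be taken up by the monolayer, and killing will remove some targets, but a response that keeps rising with T cell number shows that neither loss erases the useful range. One expansion, one fibroblast bank and one serum lot leave little room for material drift, and the three days have tested repeatability.

I would conclude that the assay is fit for ranking the media and move on to the six formulations without further controls. I'll keep the pilot's infection conditions, timing and existing controls, use T cell numbers on the rising part of the curve, and compare all six side by side on each of three days.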